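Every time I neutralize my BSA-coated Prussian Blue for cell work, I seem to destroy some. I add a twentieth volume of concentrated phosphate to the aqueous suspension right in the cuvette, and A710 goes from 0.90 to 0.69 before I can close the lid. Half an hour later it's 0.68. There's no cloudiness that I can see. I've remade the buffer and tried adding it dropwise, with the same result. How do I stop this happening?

You probably aren't destroying any. Dilution alone takes 0.90 to 0.86, and neutralizing reversibly shifts the band to shorter wavelengths and lowers it by roughly a fifth within seconds, which fits your 0.69. The likely cause is deprotonation of water bound to surface iron. Real decomposition takes hours and keeps going.

To check, scan from 400 to 900 nm before and after addition, looking for a lower, slightly blue-shifted peak. Then promptly return the sample to its starting pH with dilute HCl, avoiding stopping near pH 5, where albumin-coated particles aggregate. Recovery, after correcting for dilution, supports a reversible change, though it isn't proof because acid can also re-form Prussian Blue.

If the band stays down after acidifying, the next candidate is rapid loss of a vulnerable fraction, such as small or poorly coated particles. Check that the final pH is no higher than 7.4, then try 10 to 20 mM HEPES, since phosphate binds iron. Local pH overshoot is less likely, given that dropwise addition changed nothing.

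A broader band or raised baseline suggests aggregation, which needn't look cloudy. Confirm by DLS and add extra BSA before the buffer.

If size is unchanged and the signal holds in your culture medium for the length of the experiment, carry on, dosing from the stock concentration. Use the reading immediately after mixing into each buffer or medium as its 100% baseline.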